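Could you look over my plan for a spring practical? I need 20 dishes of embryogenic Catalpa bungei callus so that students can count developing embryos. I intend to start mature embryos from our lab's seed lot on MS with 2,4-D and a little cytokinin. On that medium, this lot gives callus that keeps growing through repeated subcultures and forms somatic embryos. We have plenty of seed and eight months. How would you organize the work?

Use the medium you have proposed. There is a case for replacing it when mature C. bungei embryos give only brown callus that dies over successive transfers, as those of half-sib family 12–13 do. That material needs a start on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, followed by passage through DKW and a return to MS. Your lot's callus survives subculture and makes embryos, so you have no such failure to correct.

Work backward from the class date using your normal culture times. Divide the 20 dishes you need by your usual yield of embryogenic dishes per explant, and add a margin for contamination. Start two batches a few weeks apart so that students have several developmental stages to examine.

Keep your established hormone doses, lighting and transfer interval. At each transfer, note the color and condition of the callus, and retain the kind that normally gives you embryos. Go ahead and start the first batch on your 2,4-D medium.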